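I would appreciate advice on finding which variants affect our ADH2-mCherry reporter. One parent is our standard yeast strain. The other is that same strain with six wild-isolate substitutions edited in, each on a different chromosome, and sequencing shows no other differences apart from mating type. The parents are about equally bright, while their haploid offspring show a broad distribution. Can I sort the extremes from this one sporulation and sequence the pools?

Sort both tails from the offspring you already have. Start with haploids of one mating type, correct mCherry for cell size, and collect about 100,000 cells from the highest 5% and as many from the lowest.

Equally bright parents with diverse offspring often call for rounds of unselected intercrossing first. That is because increasing and decreasing alleles can lie close together, travel as a unit, and mask one another. Your six variants occupy separate chromosomes, so they assort independently in a single meiosis. They may well oppose each other, but further crossing cannot separate them any more. Its record across labs is mixed even in wild crosses, so test it against a single cross if you later map those.

Sequence the six sites in each tail and in controls collected before and after a sort that disregards mCherry. Compare allele counts between tails with a G test, allowing for six comparisons. An allele enriched among bright cells raises expression. Verify that control frequencies are near one half, and confirm each shift with an independent sporulation.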